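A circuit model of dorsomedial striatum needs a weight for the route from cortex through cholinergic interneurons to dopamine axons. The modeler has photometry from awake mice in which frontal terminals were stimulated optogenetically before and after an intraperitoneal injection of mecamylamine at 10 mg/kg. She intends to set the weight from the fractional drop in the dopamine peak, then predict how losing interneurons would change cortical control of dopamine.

That weight could wrongly approach zero, making interneurons seem dispensable. Suppose a fraction f of baseline peak B is nicotinic, and the drug removes a share b of it. The later peak is P = B(1 − bf), so 1 − P/B = bf.

The drop approximates f only when b approaches one. Systemically, b can be near zero for optogenetic responses even when sensory responses shrink.

Instead, measure P after infusing 0.6 µL of 2 µg/µL mecamylamine over 10 minutes through an optofluid recording cannula, with saline controls. Expect to lose somewhat over half. The weight remains provisional, since block may be incomplete or nonspecific.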